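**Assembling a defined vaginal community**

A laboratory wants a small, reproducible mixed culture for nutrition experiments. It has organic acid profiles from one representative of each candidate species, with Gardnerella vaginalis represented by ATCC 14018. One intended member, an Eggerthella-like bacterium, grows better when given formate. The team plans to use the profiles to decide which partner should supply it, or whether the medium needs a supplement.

The strain number ATCC 14018 is the detail that matters. This type strain carries a premature stop codon in the gene for pyruvate formate-lyase, and its supernatant lacks detectable formate. UPII 315-A, like other Gardnerella, secretes the compound. Taking the profiles at face value could lead the team to add a supplement or an extra species to fill a gap created by strain choice.

Settle the Gardnerella representative before fixing the membership. Compare the genes for the lyase and its activating enzyme across isolates, reading each candidate's full coding sequence, since broken genes still return homology hits. Grow an intact candidate such as UPII 315-A anaerobically in triplicate for about 48 hours, and measure formate above uninoculated medium. Consider type status only among candidates that pass.

Next, incubate its sterile spent medium with and without the recipient for about five days, comparing formate and pH. Assess benefit separately by viable counts with and without 20 mM formate. Evidence comes from few isolates in rich media, so confirm the supply in the community's own medium.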